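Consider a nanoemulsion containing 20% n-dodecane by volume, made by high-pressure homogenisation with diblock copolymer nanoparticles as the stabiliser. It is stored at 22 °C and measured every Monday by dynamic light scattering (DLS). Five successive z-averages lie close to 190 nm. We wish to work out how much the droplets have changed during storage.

Small droplets have higher internal pressure, so their slightly soluble oil migrates to larger ones, reshaping the distribution. DLS records all sizes together, and its z-average reduces them to one number. Different distributions can share that number, so its constancy cannot establish stability. Exactly why it stays flat in some ripening emulsions is unresolved.

We therefore need a signal that separates sizes. Under centrifugal acceleration a, a droplet of diameter d and density difference Δρ experiences a force πd³Δρa/6. At creaming velocity v, water of viscosity η exerts drag 3πηdv. Equating these gives

d = √[18ηv/(Δρa)].

Droplets twice as wide thus cream four times as fast, which is the basis of analytical centrifugation. Using dodecane's density, 0.75 g/cm³, neglects the shell but suffices for relative changes.

Measure fresh and weekly samples at 1% v/v in 2 mm cells, stepping from 500 to 4000 rpm. Overlay the volume-weighted cumulative distributions and compare means, standard deviations and coarse tails against replicate scatter. Since some droplets shrink while others grow, width may change most clearly.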